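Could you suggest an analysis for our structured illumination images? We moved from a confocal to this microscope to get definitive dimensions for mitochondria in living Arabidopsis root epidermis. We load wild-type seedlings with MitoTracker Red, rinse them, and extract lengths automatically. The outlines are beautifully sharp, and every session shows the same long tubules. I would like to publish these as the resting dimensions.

First, image unstained seedlings stably expressing a mitochondrial fluorescent protein on that microscope, and take your resting dimensions from them. MitoTracker Red can make Arabidopsis mitochondria appear larger and longer. Sharper optics and repeated sessions cannot exclude a bias that every sample shares.

Evidence on its size is limited, so also split reporter seedlings between staining and a matched solvent-only treatment. Measure both in the reporter channel, average the seedling medians, and calculate percentage bias as 100 × (stained / mock − 1). Meanwhile, describe your existing values as stained lengths that may be overestimates.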